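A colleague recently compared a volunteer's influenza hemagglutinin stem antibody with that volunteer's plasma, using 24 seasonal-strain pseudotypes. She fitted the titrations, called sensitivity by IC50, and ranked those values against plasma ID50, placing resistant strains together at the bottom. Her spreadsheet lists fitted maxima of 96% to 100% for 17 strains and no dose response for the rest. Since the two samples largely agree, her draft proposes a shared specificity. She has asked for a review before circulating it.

Keep the IC50 analysis as it stands. The thing to check before accepting such a comparison is where the antibody's curves level off. When several stop near or below half inhibition, real activity goes uncounted and the antibody can appear much narrower than the plasma. That situation calls for rescoring the panel at absolute IC20, with control antibodies showing that the threshold clears background.

Her fitted maxima rule this out. Every strain that responds is essentially fully neutralized and has a meaningful IC50, and the other seven have no partial response to rescue. Moving the cutoff down would only bring the calls closer to assay noise.

Tying the resistant strains at the least potent rank was also correct, since dropping them would discard informative viruses. Overlapping calls and a strongly negative Spearman coefficient support her proposal. She can circulate the draft with the maxima included, noting that independent confirmation would come from showing that established epitope mutants resistant to the antibody are also less sensitive to the plasma.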